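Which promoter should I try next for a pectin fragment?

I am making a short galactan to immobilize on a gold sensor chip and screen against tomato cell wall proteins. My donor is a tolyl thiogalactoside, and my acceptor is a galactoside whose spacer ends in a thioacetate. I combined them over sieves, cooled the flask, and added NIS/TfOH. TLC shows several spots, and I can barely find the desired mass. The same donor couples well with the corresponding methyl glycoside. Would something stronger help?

The thioacetate on your spacer is the telling detail, because your successful acceptor lacks it. A sulfur-seeking promoter probably reacts there as well as at the donor. Even p-TolSCl/AgOTf can give next to nothing if both sugars are already in the flask. Spend the promoter on the donor before the acceptor goes in, and a yield near 70% becomes plausible.

Stir the donor by itself with activated 4 Å sieves in dry dichloromethane (0.1 M) for half an hour. Chill to −78 °C, add AgOTf (3 equivalents) in 1:1 ether/dichloromethane, and after five minutes inject p-TolSCl (1.0 equivalent, no more). The color should vanish in seconds, and the donor spot within about ten minutes. If either lingers, check your reagents before continuing.

Now run the acceptor solution (0.9 equivalent) down the cold wall. Let it reach −20 °C over an hour, quench the finished reaction with diisopropylethylamine, and filter.

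Attack at sulfur is an inference, so test this on a small portion and confirm both the mass and the S-acetyl singlet near 2.3 ppm.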